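Why would cultured heart tissue yield plenty of cells at its first harvest and few at its second? The protease used for collection probably also removes the fibronectin that cells grip, and serum-free medium cannot replace it. Productive tissue then seems exhausted.

Protease can also overreach when used to shave bacteria to identify surface proteins. If the envelope leaks, internal proteins vanish and are scored as external, while an anchored control survives, possibly through being less accessible. In both cases, unintended digestion is apparently mistaken for a property of the sample.

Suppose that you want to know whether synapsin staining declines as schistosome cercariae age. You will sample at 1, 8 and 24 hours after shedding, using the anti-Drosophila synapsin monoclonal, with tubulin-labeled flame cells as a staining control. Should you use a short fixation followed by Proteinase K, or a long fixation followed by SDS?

One option puts a protein-cutting enzyme ahead of a protein measurement. Enzymes attack whatever susceptible material they meet, and a resistant control won't report it. The synapsin epitope corresponds to the fibronectin, and the flame cells to the anchored bacterial protein. Signal could be depressed at every age, hiding a real decline.

Proteinase K does weaken synapsin staining in cercariae, probably through epitope loss, and often eliminates neural tubulin labeling while sparing flame cells. Unlike a coating, the epitope cannot be reapplied, so take the second route.

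1. Mix each suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, and fix for 2 hours.
2. Rinse in PBS with 0.3% Triton X-100.
3. Permeabilize for 20 minutes in 1% SDS in PBS, without protease.
4. Rinse, block and stain all ages alike.
5. Confirm that the youngest animals show the head neuropil and both tail cords before comparing ages.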